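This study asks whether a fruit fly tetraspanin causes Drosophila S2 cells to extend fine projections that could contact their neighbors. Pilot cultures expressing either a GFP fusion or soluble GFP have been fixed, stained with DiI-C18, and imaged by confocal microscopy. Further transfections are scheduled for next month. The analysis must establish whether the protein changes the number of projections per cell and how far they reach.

Rationale. Membrane proteins can induce tubules that DiI fills poorly and that hold too little actin for phalloidin tracing. Identical staining could therefore reduce counts and lengths mainly in the tetraspanin group, hiding part of its effect. The staining evidence is qualitative and limited to one protein, so we will check our own cells.

Primary label. We will trace the fusion's GFP. New controls will express a GFP-tagged membrane protein that reaches the surface without inducing tubules. Soluble GFP is unsuitable because thin tubules contain little cytoplasm.

Preparation. We will compare tag-channel counts and lengths live and after fixation in both groups. If either falls, we will collect the final data live with fast, gentle imaging. Fixation can shorten protrusions or remove about half of them.

Shared stain. If one is needed, we will use NBD-C6-sphingomyelin, which reaches tips better, and switch both constructs to a red tag because NBD overlaps GFP. Cells will be fixed in 4% paraformaldehyde for 30–60 minutes, stained at 5 µM in PBS for 1–3 hours at room temperature, and rinsed gently without detergent.

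Validation. We will trace stain and tag independently in the same cells, paying particular attention to the longest tubules. Detection is stain count divided by tag count. Coverage is stained length divided by tagged length for matched tubules. If either falls below one by more than our repeat-tracing error, we will replace the stain or optimize and revalidate it. These ratios cannot reveal fixation losses, which affect both channels.

Scoring. We will count projections longer than 5 µm in about 30 cells per construct, retain all lengths, and tally detached fragments separately. We will scan quickly and compare repeated frames because even fixed tubules can tremble. Any immunostaining will follow fixation, since antibodies can collapse live tubules. We will report the structures as protrusions, because they may be retraction fibers.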